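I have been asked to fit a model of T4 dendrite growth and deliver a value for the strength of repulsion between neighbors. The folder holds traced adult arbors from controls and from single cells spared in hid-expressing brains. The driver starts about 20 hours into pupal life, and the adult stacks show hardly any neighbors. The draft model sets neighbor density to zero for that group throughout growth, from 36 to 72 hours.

I cannot justify that zero from adults. Killing and clearing neurons can take days, so perhaps half the membrane remained at 72 hours, and my fit could underestimate repulsion. That fraction is thinly supported, so I need membrane GFP images at 36, 54 and 72 hours. In matched regions, I will calculate R = mean GFP / mean neuropil stain, then loss = 1 − mean R(ablated) / mean R(same-stage controls). I will also request a driver starting near pupariation, and fit arbors from whichever leaves least during growth with the tissue intact.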